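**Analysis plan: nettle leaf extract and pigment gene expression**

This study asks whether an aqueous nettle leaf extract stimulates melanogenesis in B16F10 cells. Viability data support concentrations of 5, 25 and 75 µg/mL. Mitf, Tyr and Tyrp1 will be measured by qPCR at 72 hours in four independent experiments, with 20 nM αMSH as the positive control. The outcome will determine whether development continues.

Because monocultures lack keratinocyte input, testing extract alone could miss potentiation despite a valid positive control. Every concentration will therefore also be tested with the highest αMSH dose that preserves baseline in a pilot titration, provisionally 0.2 nM.

The primary contrast will compare that combination with low-dose αMSH alone, expressed as 2^(−ΔΔCt). Two-way ANOVA on ΔCt will assess the extract-by-αMSH interaction. As prior evidence is limited, both arms will be reported. The extract will be classed as inactive in this assay only if both are negative.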